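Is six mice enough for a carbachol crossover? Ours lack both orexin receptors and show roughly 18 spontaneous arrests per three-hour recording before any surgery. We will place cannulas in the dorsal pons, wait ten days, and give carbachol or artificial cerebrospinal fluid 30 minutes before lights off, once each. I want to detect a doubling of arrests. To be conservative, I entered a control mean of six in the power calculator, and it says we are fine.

Accepted answer: Probably not, because your control mean could be nearer 0.9. Expect the implant and vehicle infusion together to wipe out some 95% of arrests. People used to intraperitoneal dosing can miss this, since saline by that route barely changes the count.

For 80% power at a two-sided 5% level, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², with m the total expected vehicle arrests per mouse and R the rate ratio. A doubling takes five mice at m = 6, but 28 at m = 0.9. If 2% or 10% of baseline survives, you need about 68 or 14. Six animals would catch only a much larger increase, and would be nearly useless for a decrease.

The 95% figure is not widely replicated, so run a pilot with recordings before surgery, after recovery alone and after vehicle. Feed those counts into a negative binomial simulation, since variable sessions raise the requirement. Repeating each treatment increases m and can save animals. Randomize the order, leave four or five days between infusions, and publish the preoperative rate beside your carbachol and vehicle rates.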